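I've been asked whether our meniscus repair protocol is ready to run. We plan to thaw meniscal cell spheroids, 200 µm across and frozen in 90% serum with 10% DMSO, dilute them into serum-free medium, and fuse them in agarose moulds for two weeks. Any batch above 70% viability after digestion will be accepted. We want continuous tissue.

The obvious worry is a starved core, but spheroids this small should be adequately supplied by diffusion.

I'm less comfortable with one number speaking for cells in different positions. When trouble is confined to a minority, the untroubled majority sets the average. Drug nanocrystal suspensions can keep a steady mean particle size while growing needles, probably because the measurement describes the plentiful small particles and misses the rare large ones.

My minority is the surface, which must form every joint. These spheroids could lose their outer 10 µm and pass at 73%.

Cartilage microtissues thawed straight into serum-free medium can lose surface cells, presumably from the abrupt fall in protein osmotic pressure, and then fuse with lasting, glycosaminoglycan-poor seams. For meniscus that's only a suspicion, so I'll run a pilot first. One arm gets a warm wash in DMSO-free 90% serum, five minutes each in 50% and 10%, then serum-free medium. I'll compare it with directly diluted and never-frozen spheroids, looking for dead rims by confocal live/dead imaging and for pale joints at fourteen days.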